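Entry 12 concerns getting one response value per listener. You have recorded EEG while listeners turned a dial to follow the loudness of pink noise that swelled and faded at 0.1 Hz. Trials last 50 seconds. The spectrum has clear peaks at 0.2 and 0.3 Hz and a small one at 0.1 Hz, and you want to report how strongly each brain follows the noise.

Totaling these peaks could credit hearing with activity caused by working the dial. Ongoing rating can generate harmonics, and even the small fundamental may come from a brief response repeated at each swell.

1. Confirm that the high-pass cutoff was about 0.02 Hz or below.
2. Strip transients from every trial. Take its 0.5-second moving mean, then filter that with a 2-second median followed by a Gaussian (1-second full width at half maximum). Subtract the moving mean from the trial and add the filtered version.
3. Average single-trial log power spectra around Cz. Subtract the mean of the 0.08 and 0.12 Hz bins from the 0.1 Hz bin.
4. Test these scores against zero across listeners, and test intertrial phase coherence against random phases. Slow sound may fail these checks. If so, report no reliable response, however convincing the higher peaks look.
5. Replay the noise without the dial. Accept only harmonics that remain, using their passive values.

Without passive runs, list harmonics separately as possibly task-related. Call the fundamental provisional too, since evidence that rating spares it is limited.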